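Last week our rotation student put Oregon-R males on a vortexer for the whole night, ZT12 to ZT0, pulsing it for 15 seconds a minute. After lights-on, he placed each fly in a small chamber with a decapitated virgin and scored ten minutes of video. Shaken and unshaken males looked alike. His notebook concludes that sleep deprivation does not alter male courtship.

Most people would start with that same night-long window, yet it generally leaves morning courtship intact. His conclusion applies only to that schedule. Sliding the twelve hours to ZT16-ZT4 should reduce courtship, and sixteen hours should cut it sharply, though generality across strains is uncertain and needs a pilot.

He should repeat his pulses over ZT12-ZT4, adding males shaken for 30 seconds a minute over ZT20-ZT4, and test both beside unshaken flies. With total shaking and end time equal, substantially more courtship in the eight-hour group would favor sleep loss over mechanical stress.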